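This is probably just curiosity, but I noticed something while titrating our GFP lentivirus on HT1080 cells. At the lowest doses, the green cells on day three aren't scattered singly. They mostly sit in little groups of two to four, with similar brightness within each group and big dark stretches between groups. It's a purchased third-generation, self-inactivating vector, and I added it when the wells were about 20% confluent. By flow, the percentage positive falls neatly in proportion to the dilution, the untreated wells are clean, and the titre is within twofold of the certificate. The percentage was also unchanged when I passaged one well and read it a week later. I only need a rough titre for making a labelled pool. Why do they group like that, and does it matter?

Those groups are almost certainly little families, each descended from one transduced cell, and nothing is wrong. HT1080 cells divide roughly once a day, and at 20% confluence they had room for a few divisions, with the daughters staying near each other. Integration takes a while and may happen after the cell has copied its DNA, so groups of two to four are about right for day three.

The matching brightness fits too. Relatives inherit the same integration site, which strongly influences expression, while different groups have different sites. The proportional dilution response, clean controls and stable percentage after passage all point to ordinary, stable transduction, with no suggestion of spread.

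It doesn't matter for your flow titre, because green and dark cells multiply at about the same rate. Use wells that are roughly 2 to 20% positive, multiply the positive fraction by the cell number at transduction, and divide by the volume of stock added in mL. If you ever titrate by microscopy, count each group as one event.

Go ahead and make your pool. Aim for 20 to 30% positive and then sort or select if you want mostly single copies, or use an MOI of 3 to 5 if you just want most cells green. If the pool is in another cell line, try three doses first, since susceptibility varies.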